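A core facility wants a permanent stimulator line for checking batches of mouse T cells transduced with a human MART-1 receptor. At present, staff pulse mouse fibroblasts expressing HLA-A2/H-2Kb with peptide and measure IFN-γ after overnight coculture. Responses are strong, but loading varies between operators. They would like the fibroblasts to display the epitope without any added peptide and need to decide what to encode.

Cytokine release requires a loaded groove in a shape the receptor recognizes, so the design follows from securing each condition.

Mouse cells may process or load the epitope poorly, which favors tethering peptide, β2m and heavy chain together. Mouse CD8 calls for retaining Kb α3.

Tethering does not ensure the right shape, however. The groove is human, and mouse β2m may support it poorly. Y84A or a Y84C disulfide trap may also disturb presentation. Either modification combined with mouse β2m can leave this chimera entirely unrecognized, making good T-cell batches look inactive.

Therefore, start with human β2m and native Y84, adding H74L (mature numbering) for its reported stabilization of peptide binding. Encode the human β2m leader, epitope, 15-residue cysteine-free glycine-serine linker, mature human β2m, 20-residue glycine-serine linker and anchored heavy chain, in that order.

This reasoning cannot identify which change matters, and support is limited to a little tumor work. Confirm surface human β2m, then compare responses with pulsed fibroblasts and an irrelevant-epitope trimer. If recognition fails, vary β2m and groove residues separately.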